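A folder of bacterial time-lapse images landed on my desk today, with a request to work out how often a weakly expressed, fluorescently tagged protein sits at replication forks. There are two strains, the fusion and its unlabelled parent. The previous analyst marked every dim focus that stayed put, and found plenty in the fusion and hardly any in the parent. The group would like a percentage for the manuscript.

I cannot supply that number from these two strains. The parent has no fluorophore, so it cannot tell me what unbound fluorophore looks like. Free tag can appear immobile, in plausible fork positions, in something like three cells out of ten. Not every lab sees this, which means checking it here.

So I need the same construct with the target's coding sequence removed and its expression signals intact, checked for comparable brightness and growth. I will score it blind beside the fusion on several days. Calling its stable-focus fraction b and the fusion's f, my rough specific fraction is (f − b)/(1 − b), provided real and background foci arise independently. I won't trust a difference of a few points.

To tie any excess to replication, I need it to vanish in washed, non-growing stationary cells. Tagged replisome subunits of known stoichiometry will show how few copies I can detect.

If f matches b, my answer is "undetected at that limit". I must not offer the raw percentage even as a minimum.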